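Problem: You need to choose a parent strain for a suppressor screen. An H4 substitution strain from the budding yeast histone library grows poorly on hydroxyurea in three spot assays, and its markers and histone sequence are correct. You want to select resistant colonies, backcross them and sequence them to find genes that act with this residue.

The usual course is to select straight from the library stock, but repeated spotting has only retested that stock. It may have diploidized, which hides recessive suppressors, or owe its sensitivity to another mutation, whose suppressors you would then collect. Diploidized stocks keep their markers and still mate, so trouble may first appear as dead backcross spores.

Remedy: Unless it is already validated, remake the parent.

1. Transform the marked mutant cassette into a fresh haploid with one H3-H4 locus intact and the other replaced by a different marker.
2. Select the incoming marker, screen for loss of the resident one, and verify by flanking PCR and sequencing.
3. Cross in the deletion of the second locus. Make a wild-type control identically.
4. Check DNA content by flow cytometry against known haploids and diploids, and freeze isolates promptly.
5. Spot several independent isolates with and without hydroxyurea.

Start the screen once sensitivity recurs and segregates with the allele. Even strong sensitivity can disappear on rebuilding, leaving nothing to suppress.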